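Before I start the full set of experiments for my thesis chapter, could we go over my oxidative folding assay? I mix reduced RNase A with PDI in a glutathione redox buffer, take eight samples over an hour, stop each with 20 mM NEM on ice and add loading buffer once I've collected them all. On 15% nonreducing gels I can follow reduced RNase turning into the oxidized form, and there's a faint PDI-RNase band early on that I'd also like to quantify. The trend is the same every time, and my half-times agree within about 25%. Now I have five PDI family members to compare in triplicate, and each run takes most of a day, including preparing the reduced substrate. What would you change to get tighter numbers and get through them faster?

The biggest gain will come from making one batch of reduced RNase for the whole comparison, which removes both your slowest step and a likely source of scatter. The assay itself sounds fine.

1. Reduce about 20 mg in 6 M guanidine, 100 mM Tris pH 8 and 100 mM DTT for two hours at 37 °C. Desalt into 10 mM HCl and freeze single-use aliquots at −80 °C. Check for about eight thiols per molecule with Ellman's reagent initially and at the end.
2. Speed up the quench, since PDI can rearrange disulfides while NEM is reacting on ice. Sample into tubes preloaded with nonreducing SDS buffer and fresh NEM (40 mM final, pH 7) at room temperature. Compare this once with your old method and with 10% TCA followed by resuspension in SDS and NEM. If the adduct differs, favor TCA.
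3. Fix the temperature, check the pH after adding acidic substrate, and make the glutathione fresh. Match enzymes by molarity and report their active site numbers.
4. Run all five enzymes and an uncatalyzed control together, starting 30 seconds apart or using a multichannel. Triplicates then take three days. Pilot the timing first, as family members can differ widely.
5. Put reduced and native standards on every gel. Measure the oxidized band as a fraction of total RNase in its lane, and fit each time course for its half-time.
6. Give the adduct its own short experiment, sampling at 15, 30, 60, 120 and 300 seconds. Use a 10% gel with a fluorescent stain or RNase blot, and confirm that the band disappears on reduction. Report it as a lower bound, since the active site's second (resolving) cysteine, if buried, may escape even excess NEM and break the bond during unfolding. Any such loss could differ among your five enzymes.

For higher throughput, follow recovery of RNase activity with cCMP at 296 nm in a UV-transparent plate. Even if you stay with gels, one activity comparison is worthwhile, because scrambled RNase can run much like native, making a good oxidase look like a good folding catalyst.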